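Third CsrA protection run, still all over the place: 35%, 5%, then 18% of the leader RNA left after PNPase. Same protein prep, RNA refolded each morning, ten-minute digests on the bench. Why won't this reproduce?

I'd suspect the digest conditions first. Bench temperature drifts, and a single late endpoint magnifies rate differences: assuming exponential decay, 35% versus 5% is only about a threefold change in rate.

1. PNPase activity may vary with temperature and handling. Use a block at 25 or 37 °C, prewarm everything, and pipette at least 2 µL of freshly diluted enzyme. Use one buffer batch, since phosphate and magnesium both affect the rate.
2. The RNA may fold differently each morning. Heat identical aliquots at 90 °C for 2 minutes without magnesium, chill on ice, then add magnesium and incubate for 15 minutes at assay temperature. Check for one species on a native gel.
3. CsrA occupancy may be marginal. Use single-use aliquots, prebind for 20 to 30 minutes, and choose a concentration that shifts all the RNA.

To separate these, fold three aliquots on one day and digest each in duplicate, with and without CsrA. Disagreeing duplicates implicate pipetting or recovery, differences between folds implicate folding, and scatter only with CsrA suggests binding. If everything agrees, daily conditions were the likely cause.

Then sample at 0, 2, 5, 10 and 20 minutes, with a labelled recovery standard in the stop solution, and report protection as the ratio of decay rates with and without CsrA.

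If protection stays weak despite full binding, PNPase may be loading on a 3′ tail and displacing the protein. This varies between proteins and may not apply to CsrA, so check whether full-length protection improves on an RNA ending 0 to 1 nt after the last binding site, keeping any hairpin intact.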